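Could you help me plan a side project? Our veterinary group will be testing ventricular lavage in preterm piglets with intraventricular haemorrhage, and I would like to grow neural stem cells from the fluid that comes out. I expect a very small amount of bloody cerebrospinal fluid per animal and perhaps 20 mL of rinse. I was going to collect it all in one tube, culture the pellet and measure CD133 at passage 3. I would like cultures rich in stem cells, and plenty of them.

Use two containers per piglet. In human preterm infants with grade IV haemorrhage, fluid taken before irrigation yields cultures about two thirds CD133-positive at passage 3, and the rinse yields only about a quarter. That has not been established in pigs, but separation is cheap, and a single tube would probably give away any such advantage.

Agree with the operator beforehand that the first cerebrospinal fluid goes into its own labelled syringe, sized for the small volume, before any rinse enters the ventricle. This sample alone is the source of your main culture. Catch the rinse elsewhere.

Spin each at 370 × g for 10 minutes and plate on Matrigel, using a small well for a small pellet. The human medium is a reasonable starting point: DMEM/F12 plus 1% N2, 1× B27, 0.1 mM nonessential amino acids, antibiotics, 2 µg/mL heparin, EGF and FGF both at 20 ng/mL, and 10 ng/mL LIF. Refresh it between 24 and 48 hours, and use 12,000 cells/cm² for subsequent passages. Choose a CD133 antibody that recognises the pig protein, and stain for SOX2 and nestin too.

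Because you want plenty of cells, find out what the rinse offers in your first few animals. Seed both fractions at the same number of live nucleated cells per square centimetre. At passage 3, record the positive percentage in each. For the total, multiply the cell count by the positive fraction, divide by the share of the original sample plated, and divide again by the share carried forward at each split.

If the rinse adds few positive cells, discard it in future. If it adds many, run it as a separate backup, try magnetic sorting if it is too impure, and verify SOX2, nestin and differentiation before putting those cells to work.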